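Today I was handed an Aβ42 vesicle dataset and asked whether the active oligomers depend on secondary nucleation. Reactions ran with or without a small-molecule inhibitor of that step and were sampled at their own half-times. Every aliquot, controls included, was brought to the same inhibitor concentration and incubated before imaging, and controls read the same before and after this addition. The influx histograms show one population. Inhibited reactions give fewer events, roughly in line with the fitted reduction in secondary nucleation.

I need to decide whether fewer events means that fewer oligomers were made. That reading fails when an inhibitor also neutralises oligomers after they form. A primary product can then disappear from the assay and be mistaken for a secondary one, typically with more suppression than the kinetics can explain.

Here the control aliquots already contained oligomers when they received the inhibitor, and their activity did not change. The compound therefore leaves the finished oligomers active under these conditions. It lowers the count only when present during aggregation, and by about the expected amount. I have no excess loss to explain and no reason to commission extra experiments to look for its cause.

I will do the ordinary comparison. I will subtract the buffer background, calculate events per vesicle for each independent reaction, and report the inhibited-to-control ratio with its uncertainty beside the kinetic prediction.

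My summary will say that the data support secondary nucleation as the source of the activity removed. That conclusion covers the oligomers that permeabilise these vesicles and allows for some production by other routes.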